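A short list of peptides from a mass spectrometer is easily misread as a poor sample. Yet when peptides from immune HLA molecules are desalted on greasy C18 resin, some are lost, and polymers and detergents come through with the rest, probably smothering their ionization. A cleanup based on affinity for water can lengthen the list. Removing salt, in general, need not remove what hinders detection.

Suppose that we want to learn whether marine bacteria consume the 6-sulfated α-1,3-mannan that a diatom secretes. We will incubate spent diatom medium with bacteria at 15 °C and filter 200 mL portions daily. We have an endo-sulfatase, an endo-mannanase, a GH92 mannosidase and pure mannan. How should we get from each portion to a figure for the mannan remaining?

The target reaches us amid everything else that the cells release, and must pass through a sensitive reaction to be seen. Any preparation that keeps those companions risks a weakened signal. Ultrafiltration or dialysis would act like the C18 resin, discarding salt but retaining other polymers, some of which probably inhibit the enzymes. We could then credit the bacteria with eating mannan that is still there.

Active enzymes can fail entirely on diatom exudate, so a negative from desalted concentrate is inconclusive. The separation needed here is by charge. Load each portion onto an anion exchanger, wash with 1.35 M NaCl, elute with 2.5 M and desalt before digesting. Correct for column recovery, roughly 80%, and confirm each apparent disappearance by comparing a mannan spike in eluate and buffer. Because these enzymes yield mostly mannose-6-sulfate, measure reducing sugars, or add an exo-acting sulfatase before measuring free mannose.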